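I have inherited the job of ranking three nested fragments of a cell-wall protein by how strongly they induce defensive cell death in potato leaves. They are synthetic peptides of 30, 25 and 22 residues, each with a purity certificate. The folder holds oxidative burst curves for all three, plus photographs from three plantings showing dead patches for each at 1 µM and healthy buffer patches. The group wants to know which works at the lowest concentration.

Even the 22-mer kills reliably as a free peptide, and that settles my format. Had any fragment given a burst without a lesion, I would have retested it fused to His-tagged maltose-binding protein, since free peptides can give false negatives for death. All of mine kill, so an ordinary titration will do. I will infiltrate threefold dilutions from 1 µM, include buffer on every leaf, and score days two through five in three independent runs. Then I will rank the peptides by the concentration that kills half the infiltrated patches.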